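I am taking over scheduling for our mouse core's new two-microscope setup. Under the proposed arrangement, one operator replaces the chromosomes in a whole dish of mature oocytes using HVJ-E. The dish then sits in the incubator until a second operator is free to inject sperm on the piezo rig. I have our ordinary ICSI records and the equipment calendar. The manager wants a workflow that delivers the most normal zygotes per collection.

The waiting dish worries me. HVJ-E avoids an electrical pulse, but aspiration and fusion can still activate oocytes, and some would move on through meiosis while queued for sperm. We would also be piercing membranes that had recently been fused and treated with cytochalasin. I want the piezo rig at the front of the line, which could hold fertilization close to our ordinary ICSI figures.

I must not just move the queue, though. Delayed exchange after injection is untested, so the injector should start a few oocytes only when the other operator is ready for them.

At the first station, we will inject intact recipients away from the spindle and drop them immediately into about 2.5 µM cytochalasin B (1.2 µg/mL). The 5–10 minutes there cover the handover. I will keep that dose low because residual drug can interfere with polar body release, although its separate contribution is unknown.

At the second station, we will enucleate with a 15 µm inner diameter pipette and take the donor spindle with a 12 µm one. To limit stray mitochondria, we need a trimming drop of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium at 5:3:2. There the operator eases each side's cytoplasm out of the tip and swings it loose, keeping the karyoplast sealed. Half of it goes straight into HVJ-E for 40–60 seconds. It is then set under the zona and held against the membrane for 3–5 minutes. Once fused, the oocytes get thorough washes and go into culture.

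I will log zygotes with two pronuclei plus a second polar body per reconstructed oocyte. For carryover, I will divide spindle-donor mitochondrial copies by total copies from digital PCR.

One laboratory's support, with mixed findings elsewhere, is too little to make this our standard unchecked. I will book both workflows and ICSI-only controls into shared sessions, matching oocyte age and accumulating about 80 per arm. Tubulin and DNA staining of some queued oocytes should reveal whether they activate before injection.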